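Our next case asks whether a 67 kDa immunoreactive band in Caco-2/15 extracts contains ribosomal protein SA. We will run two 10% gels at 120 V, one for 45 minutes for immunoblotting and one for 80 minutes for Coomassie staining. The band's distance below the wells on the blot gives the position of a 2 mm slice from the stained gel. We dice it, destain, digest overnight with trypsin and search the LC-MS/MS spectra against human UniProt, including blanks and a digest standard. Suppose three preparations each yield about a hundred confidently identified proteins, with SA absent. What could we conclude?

The step I would look at hardest is transferring the band's position between gels. The extra 35 minutes of electrophoresis improves separation in the Coomassie gel, but it also moves every protein farther down. At the same voltage, migration will be roughly 80/45, or 1.8 times as far, with some departure due to stacking and changing current. If the band lies 15 mm into the blotted gel, it will lie at roughly 27 mm in the stained one. That error is about six times the width of your slice. Cutting at 15 mm would collect considerably larger proteins, probably above 100 kDa.

Staining and destaining also swell or shrink acrylamide, while the blot preserves the gel's dimensions at transfer. This could shift the position by another millimetre or more. It matters for a narrow slice, but is unlikely to cancel the difference in running time.

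Could fixation, digestion or peptide losses hide SA instead? A scarce protein can be missed in a complex slice, but Coomassie staining is compatible with this analysis and SA yields usable tryptic peptides, so this is secondary. Your blanks, digest standard and hundred identifications show that the analysis works on whatever was excised. They cannot show that you cut in the right place, and all three preparations would repeat the same error.

You could therefore conclude only that SA was not detected in a slice that almost certainly missed the immunoreactive band. Check the masses of the identified proteins, which I expect to cluster well above 67 kDa. Then repeat using a single gel divided for blotting and staining, align the halves by flanking prestained markers, and cut the matching slice and its neighbours. Include the roughly 40 kDa region as a positive control for ordinary SA. Finding it there but not at 67 kDa would then favour antibody cross-reactivity.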